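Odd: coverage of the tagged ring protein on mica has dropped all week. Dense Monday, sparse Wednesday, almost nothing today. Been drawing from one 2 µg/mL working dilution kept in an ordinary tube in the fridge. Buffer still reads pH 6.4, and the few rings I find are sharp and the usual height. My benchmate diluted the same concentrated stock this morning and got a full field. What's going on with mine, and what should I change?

Your working dilution is most likely losing protein to the tube wall. At 2 µg/mL, ordinary plastic can take up much of the sample within days. Sharp rings of normal height argue against degradation, and your benchmate's full field clears the stock.

- Dilute from stock just before each deposition, using low-binding tubes and tips.
- Store the protein concentrated, and keep any intermediate dilution above roughly 0.1 mg/mL.
- Skip BSA as a carrier, since it will coat the mica too.

To confirm, deposit old and fresh dilutions side by side on freshly cleaved mica, using your own buffer. If only the fresh one gives a full field, discard the old tube. If both are sparse, try your benchmate's buffer, since the right pH doesn't guarantee the right salts.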